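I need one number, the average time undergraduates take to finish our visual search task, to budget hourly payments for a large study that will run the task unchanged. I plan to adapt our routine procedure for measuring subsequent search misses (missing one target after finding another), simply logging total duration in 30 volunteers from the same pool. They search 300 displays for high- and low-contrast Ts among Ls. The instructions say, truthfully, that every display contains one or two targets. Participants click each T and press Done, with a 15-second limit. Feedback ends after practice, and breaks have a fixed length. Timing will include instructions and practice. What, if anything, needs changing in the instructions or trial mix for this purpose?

Your number will be useful if the 30 volunteers spend their time as the later participants will, so the question is whether anything in the procedure breaks that match.

Telling people that there are one or two targets does affect when they stop. After finding two, they can press Done immediately, whereas after finding one they must decide how long to keep looking. The proportion of two-target displays and the contrast mix will therefore influence duration. But the large study will have the same instructions and mix, so those effects belong in your estimate. Altering either would mean timing a different task.

Without feedback, people may also begin quitting early and missing faint Ts, and they may speed up or tire over 300 displays. That could matter when interpreting search errors, but your volunteers complete the same full session and come from the same pool, so their times will capture it. Instructions and practice are included, and fixed breaks cannot stretch unpredictably.

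Hourly pay might encourage some lingering, although an extra second on every display earns only five minutes' pay, which is a weak incentive to prolong a repetitive task. The 15-second limit also caps total search time at 75 minutes, so a few very slow searchers cannot produce extreme totals.

That leaves the precision of a mean from 30 people. If, for illustration, individual durations had a standard deviation of ten minutes, the standard error would be about 1.8 minutes, giving a 95% interval of roughly four minutes either way. That is adequate for an ordinary payment budget, and your own timings will show the actual spread. The arithmetic mean is also the right summary, since total cost is mean duration multiplied by the hourly rate and the number of participants.

Nothing needs changing in the instructions or trial mix. Time the 30 volunteers as planned and budget from their mean.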